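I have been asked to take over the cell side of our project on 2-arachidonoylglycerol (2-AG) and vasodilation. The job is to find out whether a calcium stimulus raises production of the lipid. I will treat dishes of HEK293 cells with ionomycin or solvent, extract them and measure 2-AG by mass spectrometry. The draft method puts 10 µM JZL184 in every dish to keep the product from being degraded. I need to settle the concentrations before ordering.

I remember that this inhibitor needs care in phenylephrine-contracted rat mesenteric arteries, where anything above 300 nM may relax the vessel and look like an enhanced response to 2-AG. If I were measuring that, I would begin at 300 nM with an inhibitor-only control. But my readout is the amount of lipid extracted from HEK293 cells, and no contraction is involved. Micromolar JZL184 is appropriate for preserving lipid in that setting. I will order enough for 10 µM in all the dishes, stimulated and unstimulated, and follow the draft.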